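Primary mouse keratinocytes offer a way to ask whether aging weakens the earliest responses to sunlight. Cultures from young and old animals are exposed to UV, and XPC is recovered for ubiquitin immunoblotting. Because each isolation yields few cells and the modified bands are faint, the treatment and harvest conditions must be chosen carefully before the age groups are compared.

Harvest early, using denaturing lysis and nuclease, and omit inhibitor pretreatment. Blocking either p97 or the proteasome beforehand can stifle induced ubiquitylation, probably by exhausting free ubiquitin, and could thereby hide an age difference. Lost synthesis can outweigh conjugate trapping, leaving a protein plentiful on chromatin yet less ubiquitylated.

Quantify ubiquitin per recovered XPC relative to unirradiated vehicle controls. Results in human cells differ between laboratories, and mouse cells need their own check. Before adopting any inhibitor, test it against vehicle in spare cultures, both irradiated and unirradiated.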